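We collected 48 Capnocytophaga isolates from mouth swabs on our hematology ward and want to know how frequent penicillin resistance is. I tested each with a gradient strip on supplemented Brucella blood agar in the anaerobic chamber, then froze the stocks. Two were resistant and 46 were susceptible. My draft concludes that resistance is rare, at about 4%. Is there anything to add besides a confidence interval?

Retest the 46 susceptible isolates by agar dilution before you call resistance rare. Strips tend to understate penicillin MICs in anaerobically grown Capnocytophaga and could hide half or more of your resistant isolates. No confidence interval allows for that. Evidence on the size of the shortfall is limited, so your own retest has to supply the number.

Include the two resistant isolates and reference strains in the run. Make doubling dilutions spanning the breakpoint in Brucella agar with hemin, vitamin K and 5% sheep blood, and spot roughly 100,000 colony-forming units. Read after 48 hours of anaerobic incubation, extending only if drug-free controls grow poorly.

Classify both sets of MICs with one breakpoint, and put the agar dilution rate in your paper. Look for at least 90% agreement both in category and within one doubling dilution. Then divide false-susceptible results by reference-resistant isolates, aiming for 3% or less. Dividing by all 48 would disguise the misses.

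If retesting is impossible, write: "By gradient strip, 2 of 48 isolates were resistant (4%, 95% interval 1% to 14%). Strips can miss resistance and susceptible results were unconfirmed, so the true frequency may be substantially higher."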